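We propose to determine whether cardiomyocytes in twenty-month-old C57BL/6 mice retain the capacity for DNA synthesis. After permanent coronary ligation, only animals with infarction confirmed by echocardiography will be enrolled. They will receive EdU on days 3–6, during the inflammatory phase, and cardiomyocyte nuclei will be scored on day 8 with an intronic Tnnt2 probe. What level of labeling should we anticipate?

Review: Unsuccessful ligations would be the standard objection, but echocardiography excludes them. My concern is that capacity is tested once, on the timetable of a quicker process, so that "not yet" becomes "never". Prion-infected brain slices from normal mice similarly look undamaged at endpoints adapted from faster, engineered tissue, although they degenerate later.

With inflammation setting the schedule, I suspect you will see almost no labeled cardiomyocytes, and may wrongly blame age. Even in young adult male FVB/NJ mice, first-week labeling is a tenth or less of that around days 12–15, when it peaks at just 0.5% or so of border and 2% of infarct cardiomyocyte nuclei.

That unexplained timing may not transfer to your animals. Please first pilot staggered four-day windows spanning three weeks, with a fixed dose and harvest delay. Count thousands of nuclei per zone, and label the main cohort in the strongest window.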